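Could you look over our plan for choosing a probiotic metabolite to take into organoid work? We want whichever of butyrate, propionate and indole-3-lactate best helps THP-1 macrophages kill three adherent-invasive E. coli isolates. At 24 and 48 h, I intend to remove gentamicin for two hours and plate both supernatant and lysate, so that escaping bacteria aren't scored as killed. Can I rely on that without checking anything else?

Yes, this detects live bacteria that lysates miss. Some of these E. coli do leave dying THP-1 cells, even when bulk viability looks normal. To trust the amount, though, you need a growth check, since bacteria might divide during those two hours.

For every isolate and treatment, take medium from a spare well 20 min after removing the antibiotic. Gently spin out the macrophages, then plate immediately and after 2 h at 37 °C. Optical density cannot see the first divisions of so few bacteria. Steady counts let you keep two hours. If they rise, try 20 min and confirm that you can still detect release.

In the experiment itself, wash twice with PBS, plate the second wash for carryover, and add 1 mL of antibiotic-free RPMI. Afterwards, plate the bacteria pelleted from that medium and a 1% Triton lysate of the same well. Divide the supernatant count by their sum. This share includes detached infected cells and omits earlier escape.

Advance the metabolite that lowers lysate counts most while leaving release low and the monolayer intact.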